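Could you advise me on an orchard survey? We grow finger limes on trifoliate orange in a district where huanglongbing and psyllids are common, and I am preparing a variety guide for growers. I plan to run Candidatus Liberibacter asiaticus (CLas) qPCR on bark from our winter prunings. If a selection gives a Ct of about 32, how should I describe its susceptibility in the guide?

That reading would not be enough for a rating. In the greenhouse on infected Rangpur lime, several Oceanian citrus genotypes have positive stems although their leaves and forced regrowth stay negative and their budwood does not transmit. Whether orchard trees on your rootstock behave likewise is unsettled, so treat a signal confined to bark as unresolved.

Go back to the tree and sample bark, midribs and young flush from one shoot. Extract them separately, and include infected sweet orange and uninfected controls. Count a Ct up to 34 as positive. Reproducibly positive leaves rule out full resistance.

Where only the bark is positive, follow the leaves for 24 months. Meanwhile, graft two 3–5 cm apical pieces onto healthy sweet orange protected from psyllids. Tip-prune those recipients at three months, and test 4–6 leaves at 12 and 24 months. Leave regrowth until last, because it costs the canopy: cut to 5 cm above the union and test 5–10 new leaves 30 days later.

Keep those trees, and list the selection as "under evaluation" until the leaf, transmission and regrowth results give you its rating.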